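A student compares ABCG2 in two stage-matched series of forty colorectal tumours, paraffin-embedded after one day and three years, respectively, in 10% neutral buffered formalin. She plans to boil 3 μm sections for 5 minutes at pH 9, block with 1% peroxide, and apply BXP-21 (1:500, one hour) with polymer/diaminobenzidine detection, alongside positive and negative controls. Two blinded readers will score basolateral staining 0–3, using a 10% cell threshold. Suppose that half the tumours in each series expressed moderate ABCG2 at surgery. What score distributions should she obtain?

The brown deposit reports how much epitope BXP-21 can reach after processing, which depends on fixation as well as on the ABCG2 present at surgery. Formaldehyde keeps modifying and cross-linking protein for as long as tissue sits in it. A difference of hours versus a few days is usually manageable with heat retrieval, but three years is about a thousand times the exposure of her first series. Five minutes of boiling is brief even at pH 9 and is unlikely to reverse that. Losing just one intensity grade would turn moderate staining into weak staining, and patchy tumours could drop below the 10% threshold.

A masked tumour looks just like one that never expressed ABCG2. A routinely fixed positive control would stain well without revealing the problem, and both readers would agree on the false negatives. Internal controls, such as the apical surface of adjacent normal epithelium, are more informative because they shared the tumour's fixation.

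She should expect roughly twenty of the one-day tumours to score around 2, with the rest at 0–1, assuming those expressed little or none. The three-year series will probably pile up at 0–1 with few scores of 2, despite identical starting expression, although the exact loss cannot be predicted. Before comparing them, she should try longer retrieval, around 20–40 minutes, and check whether normal mucosa stains equally in both series. If it does not, she needs comparably fixed blocks, and should treat negatives lacking internal control staining as uninterpretable.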